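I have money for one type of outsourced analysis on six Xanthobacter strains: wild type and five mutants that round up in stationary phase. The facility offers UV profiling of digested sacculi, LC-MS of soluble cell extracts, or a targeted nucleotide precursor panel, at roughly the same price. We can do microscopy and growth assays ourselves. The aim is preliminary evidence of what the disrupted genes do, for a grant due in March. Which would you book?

I'd book LC-MS of the soluble extracts. Rounding in stationary phase could reflect faulty wall recycling, precursor supply or remodelling, and this analysis samples the first two directly and sometimes reflects the third. An accumulating intermediate with an identified mass can point to a particular enzyme step, which makes a strong grant figure. Confirm that the facility detects both anhydromuropeptides and UDP-linked precursors, and that peak assignment is included. Ask for UDP-MurNAc-tetrapeptide by name, because extra anhydro-tetrapeptide can come from either a recycling defect or an altered wall, and a buildup of this precursor favours a missing recycling L,D-carboxypeptidase.

Choose sacculus profiling instead if your genes mostly look like penicillin-binding proteins, L,D-transpeptidases or periplasmic hydrolases. It shows crosslinking and stem changes directly, but unfamiliar UV peaks will remain unidentified without MS. The nucleotide panel is best only if the genes already point to precursor synthesis.

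Use microscopy to find when rounding begins and harvest then, before lysis muddies the comparison. Send three independent cultures per strain, matched for growth stage and biomass, plus a medium blank. Xanthobacter can make copious slime, so check early that your cells pellet and wash cleanly. Freeze spare pellets, including exponential phase ones, for sacculus work later.

Meanwhile, measure cell shape, viability, and sensitivity to fosfomycin and a beta-lactam, and start complementing the strongest mutants. Those results will support the application even if some extracts look normal. Ask for the data by January so that you have time to interpret them.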